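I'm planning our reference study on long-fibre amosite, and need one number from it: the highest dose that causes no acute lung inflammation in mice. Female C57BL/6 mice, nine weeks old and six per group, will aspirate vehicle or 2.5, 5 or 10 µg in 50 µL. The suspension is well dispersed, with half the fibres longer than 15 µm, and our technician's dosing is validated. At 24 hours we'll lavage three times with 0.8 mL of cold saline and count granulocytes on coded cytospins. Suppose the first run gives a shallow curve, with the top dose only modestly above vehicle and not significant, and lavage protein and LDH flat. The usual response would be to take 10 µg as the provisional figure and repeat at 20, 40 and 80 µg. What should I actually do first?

Before raising the dose, we should ask whether a quiet lavage means a quiet lung. Failed delivery or clumping could flatten the curve, but dosing is validated and the suspension is well dispersed. The fibres are unlikely to be too short, since half exceed 15 µm, a length that mouse macrophages struggle to engulf. Coding protects the counts from bias, three washes should recover free cells adequately, and 24 hours is a reasonable time to find neutrophils.

Six mice per group give us limited power, so a modest, nonsignificant rise does not establish that nothing happened. More animals would sharpen that estimate, but only for whatever lavage can recover.

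That limitation matters with this material. Long fibres tend to lodge around terminal bronchioles and alveolar duct bifurcations, where cells can adhere to them and collect in the adjacent tissue. Such focal inflammation may wash out poorly. Flat protein and LDH argue against widespread leakage or cell death, but they come from the same fluid, in which a small local signal is diluted. Our shallow curve could therefore mean either little inflammation or inflammation that stays in the tissue. Repeating at 20, 40 and 80 µg would not separate these readings. It could give us a convincing lavage threshold above doses that already inflame the lung, and the one number we need would be too high.

So we should look at the tissue first, at the existing doses. Since the study is still being planned, we can inflation-fix the lungs after lavage and have coded sections from every group, including vehicle, scored for inflammation around the terminal airways and ducts. If 10 µg is clean, we escalate with histology included. If there are lesions, our figure is the highest dose below them that is clean by both measures, which may mean testing under 2.5 µg. Hidden lesions are only a risk, but I am confident we should not adopt 10 µg without looking.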